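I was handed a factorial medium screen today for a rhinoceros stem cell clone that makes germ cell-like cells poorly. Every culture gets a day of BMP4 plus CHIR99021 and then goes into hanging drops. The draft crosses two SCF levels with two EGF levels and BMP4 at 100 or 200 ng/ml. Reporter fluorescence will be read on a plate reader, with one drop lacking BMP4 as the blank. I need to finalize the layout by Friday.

That blank could be my best culture. These cells will already have seen BMP4 and a WNT agonist, and more BMP4 can then suppress specification, even though the process needs BMP. Both drafted levels might be too high. I'll use 0, 20 and 200 ng/ml, fully crossed and equally replicated, and take background from reporter-free drops and undifferentiated cells. I'll then dissociate the leading conditions to compare positive percentages, positive cells per drop and germline markers. There is little evidence on how widely this holds, so I'll repeat the result before adopting it.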